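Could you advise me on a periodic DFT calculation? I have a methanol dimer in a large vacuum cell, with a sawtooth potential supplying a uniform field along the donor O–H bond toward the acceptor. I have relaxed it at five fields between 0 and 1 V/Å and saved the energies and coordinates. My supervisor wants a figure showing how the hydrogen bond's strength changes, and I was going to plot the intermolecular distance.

Plot the binding energy against methanol monomers relaxed in the same field. A field can polarize the donor and deepen binding while the contact distance hardly moves, so your proposed figure could miss the effect.

At each field, optimize a lone methanol with its dipole aligned, using the dimer's cell, cutoff, functional and dipole correction. Keep it well away from the sawtooth's reversal. Then calculate D(F) = 2E_methanol(F) − E_dimer(F). Larger values mean stronger binding, including the cost of deforming and reorienting the molecules. Reusing the zero-field monomer would count each molecule's own stabilization by the field as binding.

For support, compute harmonic frequencies for one conformer throughout and plot the donor O–H shift, ν(F) − ν(0), with the monomer's shift as a control. A growing red shift corroborates a rising D. Around 0.5 V/Å, however, a stretch can soften while binding stays level or slips, so trust D wherever they disagree. That threshold is a rough guide from a few simpler dimers, so locate methanol's onset from your own curve.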